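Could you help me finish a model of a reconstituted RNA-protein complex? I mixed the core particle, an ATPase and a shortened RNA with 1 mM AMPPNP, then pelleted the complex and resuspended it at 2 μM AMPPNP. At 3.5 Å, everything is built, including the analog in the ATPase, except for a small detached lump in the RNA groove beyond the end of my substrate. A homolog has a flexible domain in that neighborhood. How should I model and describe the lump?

Your first candidate should be a second AMPPNP, left over from assembly. Going by the final buffer and the homolog would steer you toward a functional contact while overlooking a reagent that the complex met at millimolar strength.

1. List every reagent at its highest concentration. Estimate what remained as C = C_buffer + f × C_assembly, where f is the fraction of the final volume carried over. If f were 0.05, you would have 52 μM. Do not exclude binding with C/(C + Kd), which requires equilibrium and a known affinity.

2. Mark the stretch of groove that your shortened RNA leaves bare. Its stacking surfaces and basic side chains suit a free nucleotide.

3. Size the lump against the analog you have already built. That is about 0.5 kDa, whereas a 70-residue domain is about 8 kDa and should show secondary structure. If the lump proves domain-sized or joins a chain, test protein or RNA first.

4. Otherwise, fit AMPPNP, even though the ATPase site is full. Look for a flat, stacked base and phosphates near basic residues or magnesium. Then try your other additives and ions, refining each against one half-map and checking against the other.

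5. Check whether the homolog's domain is itself conserved in your protein. Similar cores can carry very different extensions.

6. Compare related maps at matched resolution. The lump should appear where the analog was supplied and the groove was vacant. Omitting or substituting the analog is the direct test, and it is worth doing because support for this kind of retention is still tentative.

7. If the fit holds, write that the density is consistent with AMPPNP, present at 1 mM during assembly, and probably results from reconstitution. Attach no mechanism to it. If it stays ambiguous, leave it unmodeled.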